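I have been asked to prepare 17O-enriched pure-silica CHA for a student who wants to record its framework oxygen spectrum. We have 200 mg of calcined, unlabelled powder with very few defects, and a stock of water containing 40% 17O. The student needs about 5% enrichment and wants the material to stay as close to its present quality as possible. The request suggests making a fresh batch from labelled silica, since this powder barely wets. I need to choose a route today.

I should shake a small portion of the existing powder in excess labelled water for a week at room temperature before considering a new synthesis. Poor wetting misleads here. Exchange needs only a little water inside the pores, where Si–O–Si bonds break and re-form, even when silanols are undetectable.

My target follows from f = (x − x0)/(xw − x0). With starting enrichment x0 near zero, water at xw = 0.40 and a goal of x = 0.05, I need about an eighth of the oxygen exchanged. Stirring CHA for a week can replace approaching half, but creates considerably more silanols. Shaking should give about half that exchange with less damage, putting me near 8–10% enrichment. These guides rest on individual preparations, and uptake can plateau, so I cannot count on extra weeks helping.

I will dry the portion at 80 °C, since leftover labelled water would swamp the spectrum. Then I will compare its mass-normalised, short-flip-angle 17O MAS intensity with a known standard, allowing several percentage points of uncertainty. Triple-quantum MAS will confirm Si–O–Si labelling. Diffraction and 29Si NMR will assess damage only.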